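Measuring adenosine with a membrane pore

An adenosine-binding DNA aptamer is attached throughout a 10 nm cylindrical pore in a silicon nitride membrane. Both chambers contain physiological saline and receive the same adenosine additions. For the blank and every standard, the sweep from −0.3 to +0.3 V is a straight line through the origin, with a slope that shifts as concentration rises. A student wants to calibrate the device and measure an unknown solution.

Polarity matters when a switching aptamer lines a rectifying pore, such as a charged conical pipette. There, changes in the layer's charge density and ion permeability tend to add on the low-current branch and cancel on the high-current branch. This pore gives straight lines through the origin at every concentration. It does not rectify, and both polarities carry the same information, so an ordinary conductance calibration is appropriate.

Fit I = GV to each complete sweep to obtain the conductance G. Calculate (G − G0)/G0, where G0 is the blank conductance, and plot it against adenosine concentration. Repeat the blank and standards to estimate scatter and drift. Then measure the unknown in the same buffer at the same temperature and interpolate within the range where the response changes steadily. If it falls on a plateau, dilute it and measure again.

A pore carrying a scrambled sequence provides the usual check on specificity. For continuous monitoring, hold either polarity at a voltage within the tested range that gives a stable current well above the noise.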